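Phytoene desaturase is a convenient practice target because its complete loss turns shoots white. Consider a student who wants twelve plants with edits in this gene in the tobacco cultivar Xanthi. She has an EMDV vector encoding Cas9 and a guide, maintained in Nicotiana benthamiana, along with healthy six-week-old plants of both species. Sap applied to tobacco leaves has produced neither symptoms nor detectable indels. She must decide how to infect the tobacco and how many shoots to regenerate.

A hasty plan would graft tobacco on top as a phloem sink, sacrificing roughly two-thirds of the attainable editing, and would then overestimate plant recovery. The student should make tobacco the rootstock, heal a healthy N. benthamiana scion onto it for seven days, and inoculate the scion. Because the size of this advantage is thinly supported, she should sequence symptomatic rootstock leaves before culturing them. She should then halve their indel frequency, since infected cells apparently regenerate poorly. Leaves at 60% predict about 30% edited plants, so twelve require 40 shoots plus a margin.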